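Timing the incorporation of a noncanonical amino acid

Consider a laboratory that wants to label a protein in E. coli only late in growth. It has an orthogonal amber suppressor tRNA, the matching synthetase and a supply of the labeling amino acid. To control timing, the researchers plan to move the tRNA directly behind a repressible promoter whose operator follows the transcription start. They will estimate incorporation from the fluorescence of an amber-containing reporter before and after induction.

Moving a tRNA to such a promoter changes the molecule as well as its timing. The operator is copied into a 5′ extension, which can render a suppressor inactive. RNase P routinely removes natural leaders, but this does not guarantee that an artificial precursor will mature. The resulting lack of fluorescence is easily blamed on the synthetase or the amino acid.

The remedy is a self-processing transcript. First, preserve the operator positions needed for repression. Second, follow the transcribed operator with a hammerhead ribozyme, which cleaves despite upstream extensions. Third, and most importantly, fuse the mature tRNA so that its first nucleotide directly follows the cleavage site. Exclude spacers and scars, and give the ribozyme a 5′ arm complementary to the beginning of the tRNA. Finally, supply a processable 3′ trailer and a terminator.

Success with an orthogonal tRNA must be verified, because experience with this design is narrow and the cause of inadequate host processing is unknown. Assay induced and uninduced cultures with and without the ribozyme, supplying the amino acid throughout. Constitutive suppressor expression establishes that the reporter functions, and a catalytic mutant of the ribozyme reveals whether cutting is required. A native leader is an untested substitute. Promoters that add no foreign RNA may need no ribozyme.

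If switching is weak, place the target gene under the same regulator. Extra stops can tighten control further, although here each also introduces another label. A few amber stops may cost about half the output when release factor 1 is present, whereas hosts lacking it lose little output and gain little tightness. These guides come from leucine suppression and may not transfer.

Evaluate variants against a stop-free gene using fluorescence per optical density. Leak reduction equals control over variant without inducer, and retention equals variant over control with inducer. Adopt the smallest adequate number of stops. Improvements below the reporter-free background require a more sensitive readout.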